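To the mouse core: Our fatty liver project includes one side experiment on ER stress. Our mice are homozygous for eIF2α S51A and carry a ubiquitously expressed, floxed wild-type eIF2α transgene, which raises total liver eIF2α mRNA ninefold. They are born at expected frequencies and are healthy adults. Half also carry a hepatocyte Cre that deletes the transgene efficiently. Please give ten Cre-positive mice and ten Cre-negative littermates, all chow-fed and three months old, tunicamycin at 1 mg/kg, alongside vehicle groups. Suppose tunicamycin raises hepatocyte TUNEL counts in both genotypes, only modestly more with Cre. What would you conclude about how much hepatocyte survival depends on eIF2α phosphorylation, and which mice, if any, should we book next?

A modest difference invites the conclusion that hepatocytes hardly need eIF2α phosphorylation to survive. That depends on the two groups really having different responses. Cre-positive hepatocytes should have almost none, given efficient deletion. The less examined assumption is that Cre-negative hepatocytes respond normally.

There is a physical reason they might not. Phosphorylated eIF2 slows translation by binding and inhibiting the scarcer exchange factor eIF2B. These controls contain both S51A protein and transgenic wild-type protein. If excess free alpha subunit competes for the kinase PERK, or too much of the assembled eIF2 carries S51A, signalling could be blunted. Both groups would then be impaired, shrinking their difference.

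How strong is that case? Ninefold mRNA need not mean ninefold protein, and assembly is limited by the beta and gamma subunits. Neither point establishes how much of the assembled eIF2 is wild type. Both endogenous alleles still make S51A protein, which competes for the same partners. If total protein rose by only half, with mutant output unchanged, just a third could be phosphorylated, less than in a heterozygote. The message level cannot tell us the real share, or how much is enough.

Does good health settle it? It shows that the transgene meets everyday demands, but acute tunicamycin may require far more signalling. Normal liver usually tolerates this dose with little cell death, so rising TUNEL counts without Cre are themselves a reason to suspect partial rescue. Vehicle groups cover baseline Cre toxicity, but no present group shows how a normal liver responds to the drug.

Do not conclude that phosphorylation matters little. The Cre-negative mice may well be deficient under stress, which would hide a large dependence. Book ten matched Cre-negative transgene carriers that are heterozygous for S51A, ideally littermates, and repeat the challenge with them as controls beside both existing genotypes. Harvest early, within about a day, since both homozygous groups could deteriorate.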